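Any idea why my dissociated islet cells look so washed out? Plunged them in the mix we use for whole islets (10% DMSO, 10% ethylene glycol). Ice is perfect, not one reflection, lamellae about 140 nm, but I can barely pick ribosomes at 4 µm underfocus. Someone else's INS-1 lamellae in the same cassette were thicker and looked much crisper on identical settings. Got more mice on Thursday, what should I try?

My best bet is the cryoprotectant. DMSO and ethylene glycol both enter cells, and at 20% combined they raise the background density enough to reduce contrast against protein. Whole islets need that protection, but single cells need much less, and perfect ice can't tell you that you've used too much. The crisper, thicker INS-1 lamellae largely clear the microscope, so ask what those were frozen in.

On Thursday, split one preparation between plain medium and your mix diluted to about 1%, 2.5% and 5% of each, with one grid in your old mix for comparison. About 2.3% of each suits much larger cells, 35 µm mouse blastomeres, so yours may need less or none. Also try medium with 10% dextran (about 40 kDa), since it stays outside the cells and adds little osmotic stress, and 5% DMSO alone if you have grids spare. Let the cells recover and attach first, add the protectant a few minutes before freezing, and back-blot for about 8 to 10 seconds. Mill singles and pairs, because clumps vitrify poorly.

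Compare at matched thickness, defocus and dose, and keep the mildest condition that reliably gives vitreous cytoplasm. A few reflections outside the cells don't matter. If the interiors crystallise in everything but your old mix, try high-pressure waffle freezing.

If even the plain cells look flat, consider naturally crowded cytoplasm or cells shrunken by dissociation, and try a gentler digest with overnight recovery. Before Thursday, reconstruct one existing tomogram and look at it side on, since extra thickness or a surface layer of redeposited material would also wash it out.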